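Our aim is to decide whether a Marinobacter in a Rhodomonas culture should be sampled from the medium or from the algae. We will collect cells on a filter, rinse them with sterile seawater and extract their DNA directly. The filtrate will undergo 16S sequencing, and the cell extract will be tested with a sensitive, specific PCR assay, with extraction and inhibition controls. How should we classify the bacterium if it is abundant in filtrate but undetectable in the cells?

We will take that result at face value. Disappearance after washing can mislead when a taxon is common in rinsed cells and becomes scarce after bleach, as a partly intracellular symbiont of Cladocopium does. Such a pattern calls for imaging before a location is assigned. Our cells receive only seawater, which leaves internal and firmly attached bacteria in place for the assay to detect. Provided that the controls pass, we will classify the Marinobacter as free-living or loosely associated and sample it from the medium.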